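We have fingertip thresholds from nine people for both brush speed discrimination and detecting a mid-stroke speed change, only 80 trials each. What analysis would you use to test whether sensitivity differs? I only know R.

I'd run a paired t-test on the log thresholds. Noise from having only 80 trials is already reflected in the spread of the nine differences, so it mainly costs you power.

1. Express both thresholds as Weber fractions at the same performance level. If one task was yes/no and the other two-interval, convert to a common d-prime first, using the false alarm rates. If people compared a steady stroke at V with one stepping from V − d to V + d, use d/V and report the full step separately. They could simply compare end speeds, which differ by d, so scoring 2d could make equal sensitivity look twice as bad.
2. Plot each person's fit and check that the threshold lies within the tested range. If fits are unstable, refit in quickpsy with lapses fixed at about 0.02.
3. Run `res <- t.test(log(change), log(discrim), paired = TRUE)`.
4. Report `exp(res$estimate)` and `exp(res$conf.int)`, which give the threshold ratio and its 95% interval, alongside a plot of the nine pairs.

If one person dominates the result, check it with a paired `wilcox.test`. If several thresholds are poorly constrained, a hierarchical model of the individual trials in brms is better because it shares information across people. Include speed difference, task and their interaction, let these vary by participant, and set the guessing floor to suit each task.

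With nine people, you have 80% power only for effects of about 1.1 standard deviations of the paired differences. If the test is not significant, use the interval to say how large a difference remains plausible.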